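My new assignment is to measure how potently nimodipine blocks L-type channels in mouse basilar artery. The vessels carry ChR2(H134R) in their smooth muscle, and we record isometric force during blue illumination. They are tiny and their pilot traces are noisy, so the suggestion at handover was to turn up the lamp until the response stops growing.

Strongly illuminated ChR2 arteries contract almost fully without working L-type channels, probably because the opsin supplies calcium. Turning up the lamp would therefore hide nimodipine's effect.

I don't know where that begins in basilar artery. I'll map force against measured irradiance, allowing seven minutes per level, first untreated and then in 1 µM nifedipine. My working light must sit below the highest level at which nifedipine removes 95% of the force, even though the signal shrinks. Above 0.1 mW/mm², I must also rule out intracellular alkalinization, since ChR2 carries protons too.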